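When a marker disappears, has the process stopped? After brief exposure to bafilomycin, senescent cancer cells can stay enlarged and keep their arrest markers, yet barely react in the standard senescence stain. The drug probably leaves the lysosomal enzyme responsible for staining impaired.

In worms missing two RNA regulators, germ cells begin meiosis without showing the customary marker HIM-3. Nobody knows why, but the pattern is shared: the manipulation separates a process from its emblem, and independent signs are needed to see it.

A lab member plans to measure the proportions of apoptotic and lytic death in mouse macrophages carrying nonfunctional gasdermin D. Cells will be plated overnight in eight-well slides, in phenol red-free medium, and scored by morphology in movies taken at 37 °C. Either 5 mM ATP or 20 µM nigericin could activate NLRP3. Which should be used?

This score also depends on a single feature that the manipulation could suppress while the process carries on. Shrinkage is the marker at risk, and nigericin is the counterpart of bafilomycin. It can leave gasdermin D-knockout cells swollen despite active apoptotic caspases, probably through osmotic stress, and may do the same here, so that apoptosis would be recorded as lysis. Unlike the drug or mutations above, it isn't the object of study and can simply be replaced.

1. Choose 5 mM ATP. Because other laboratories' results vary, check nigericin alongside it in the first run.
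2. Prime with 100 ng/mL LPS for three hours, including wild-type and NLRP3-inhibited controls.
3. Add a caspase-3/7 reporter and 0.1 µg/mL propidium iodide two hours before stimulation.
4. Image at baseline, immediately after stimulation and every few minutes, disregarding transient blebs.
5. Subtract each cell's reporter onset time from its propidium iodide onset time. Positivity alone cannot decide, because pyroptotic cells show it too.
6. Record fragmentation with a clearly positive lag as apoptosis, swelling with a wild-type lag as primary lysis, and conflicts as ambiguous.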